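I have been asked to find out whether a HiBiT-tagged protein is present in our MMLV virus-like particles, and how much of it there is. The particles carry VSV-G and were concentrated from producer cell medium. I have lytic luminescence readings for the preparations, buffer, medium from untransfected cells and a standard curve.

Neither blank contains particles, and these particles can give lytic signal without any tag. If my protein is scarce, that could be my whole reading. I need about three independent untagged preparations, made identically and read alongside mine, with p30 capsid measured for all. Using buffer-subtracted readings in the linear range, I will calculate tagged signal − untagged signal × (tagged p30/untagged p30). I will convert the remainder to an amount only if it exceeds three standard deviations of the untagged preparations at that input. Otherwise, I will report it as undetected above particle background.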